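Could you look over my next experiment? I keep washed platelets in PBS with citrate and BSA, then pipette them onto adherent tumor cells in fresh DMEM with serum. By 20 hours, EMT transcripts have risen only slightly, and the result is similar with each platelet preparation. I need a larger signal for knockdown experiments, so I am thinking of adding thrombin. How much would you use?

Your platelets go straight from citrate into roughly 1.8 mM calcium. That jump probably permits nonspecific activation before they meet a tumor cell, weakening induction. Thrombin would bypass the tumor-triggered activation you want to study, so address the calcium first.

1. Prepare wells for 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. The stock volume is the target concentration times the final volume, divided by the stock concentration.
2. Pipette in the EGTA and follow at once with platelets to 2 × 10⁷/mL. Give matching wells buffer or 20 ng/mL TGF-β.
3. Wash away the platelets and measure vimentin at your usual 20 hours.
4. Select the concentration with the best platelet effect that leaves both controls and cell adhesion undisturbed.

A dose about equal to the calcium, 2 mM, is the likeliest choice. Avoid adding extra for safety, as induction can nearly vanish beyond 3 mM. The mechanism is inferred and the benefit has had little testing, so confirm the gain over unchelated wells before starting knockdowns.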